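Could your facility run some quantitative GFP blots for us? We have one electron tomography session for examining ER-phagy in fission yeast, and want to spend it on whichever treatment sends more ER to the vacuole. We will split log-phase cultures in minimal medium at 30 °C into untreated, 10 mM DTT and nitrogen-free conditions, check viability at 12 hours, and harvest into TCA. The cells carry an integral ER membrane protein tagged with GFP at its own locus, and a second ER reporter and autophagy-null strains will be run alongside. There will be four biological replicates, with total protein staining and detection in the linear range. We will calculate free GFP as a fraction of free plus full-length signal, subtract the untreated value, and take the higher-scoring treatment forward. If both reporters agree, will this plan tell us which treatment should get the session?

Free GFP appears only after two things have happened: the ER has reached the vacuole, and proteases there have cut the reporter. You want to rank the first step, so the blot serves you only if the second works comparably under both treatments.

Much else is well covered. TCA limits cleavage during extraction, the autophagy-null strains will expose cleavage by other routes, and the viability check guards against comparing living cells with dying ones. Four replicates measured in the linear range should resolve a useful difference. DTT could change a reporter's synthesis and hence your denominator, but agreement between two different proteins makes a quirk of either less likely.

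Both reporters, however, depend on the same vacuole, and your treatments may push its activity in opposite directions. Nitrogen starvation increases vacuolar proteolytic capacity. DTT prevents disulfide formation in the ER, through which vacuolar proteases pass as they fold, so twelve hours at 10 mM could reduce the supply of active enzyme in cells that remain viable. ER delivered under DTT could then sit in the vacuole with its reporter intact, and your calculation would count it as undelivered.

Suppose DTT delivered 40 percent of the reporter but only a quarter of that was cleaved, while starvation delivered 20 percent and nearly all was cleaved. You would score roughly 10 against 20 and choose the treatment that delivered half as much. Both reporters would agree, the nulls would be clean, and subtracting the untreated value would preserve the wrong order. You might even reject the condition with more intact membrane to see by tomography.

I cannot tell whether the real bias is large enough to reverse your ranking, but neither could these blots alone. We can run them, provided you also image live cells from the same cultures with a vacuolar membrane stain and measure the fraction of cellular GFP inside vacuoles, which does not require cleavage. Briefly neutralize vacuolar pH first, because acidity dims GFP. If the rankings disagree, give the session to the treatment that imaging favors.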